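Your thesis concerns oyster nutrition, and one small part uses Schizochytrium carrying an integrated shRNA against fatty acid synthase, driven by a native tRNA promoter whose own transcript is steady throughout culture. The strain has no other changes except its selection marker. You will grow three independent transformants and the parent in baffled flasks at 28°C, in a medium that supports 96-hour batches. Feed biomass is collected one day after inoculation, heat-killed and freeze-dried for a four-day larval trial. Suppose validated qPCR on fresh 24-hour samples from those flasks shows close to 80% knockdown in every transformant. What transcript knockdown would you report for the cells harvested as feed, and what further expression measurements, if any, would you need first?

The measured quantity is fatty acid synthase transcript, relative to the parent, in fresh cells at 24 hours. The required quantity is knockdown in the cells harvested as feed. Harvest occurs one day after inoculation, from the same flasks, so both refer to the same population at the same age.

Knockdown could change later in a batch, even with a steady promoter, because target transcription and hairpin processing may shift as nutrients run out and lipid accumulates. That would matter for a 96-hour harvest, but these cells never reach that stage. Nor does the four-day larval trial extend their biological age, since heat-killed, freeze-dried cells cannot resume transcription and recover from silencing.

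Processing may degrade RNA. However, the claim concerns expression at harvest, and qPCR on the dried material would mix that expression with differences in RNA survival. The fresh sample is the appropriate one.

An insertion-site effect is an unlikely explanation when three independent transformants agree, and the validation of the assay covers ordinary concerns about efficiency and normalisation. The result is a population average that could conceal variation between cells, but the feed is also bulk biomass, so the average is the relevant figure. Enzyme abundance and fatty acid composition need not fall in proportion, but neither is part of a statement about transcript.

Report approximately 80% knockdown of fatty acid synthase transcript relative to the parent at the 24-hour harvest, in all three transformants. This can be stated with high confidence, and no further expression measurements are needed.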